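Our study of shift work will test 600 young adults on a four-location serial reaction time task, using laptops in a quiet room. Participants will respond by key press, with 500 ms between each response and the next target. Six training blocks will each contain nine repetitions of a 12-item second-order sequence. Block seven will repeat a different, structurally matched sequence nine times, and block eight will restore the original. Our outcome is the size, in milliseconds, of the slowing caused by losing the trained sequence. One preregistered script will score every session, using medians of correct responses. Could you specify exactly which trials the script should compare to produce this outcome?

The script will record how long correct presses take, whereas you want the cost of no longer being able to use the trained sequence. The usual bridge is block seven minus the average of blocks six and eight. That serves well for showing that learning occurred, but as a size it assumes that the cost stays steady throughout block seven.

Your design gives it reasons to shrink. The replacement sequence repeats nine times, so participants can begin learning it while also abandoning their old predictions. A median over all 108 trials pools the initial disruption with whatever recovery follows. If shift work affects that recovery, equal initial costs could look like a group difference. Testing 600 people would not remove this bias, so I would measure early.

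The baseline then needs care. People often respond faster after a break and slow as a block continues, so comparing the start of seven with the end of six would mix in fatigue. Matching trial positions avoids that. The start of block eight is less suitable because it may carry interference from the replacement. Omitting it leaves general practice and drift uncorrected, but these should be small across one short block after six blocks of training.

The first two targets cannot be predicted from second-order context, so they should go. The next 24 cover two complete cycles, balancing locations and transitions whatever the starting point. Structural matching deals with differences such as reversal frequency, and medians limit the influence of occasional lapses. Individual scores will be noisier with this window, but your sample should support a useful group estimate.

Score each participant as the median correct response time on trials 3–26 of block seven minus the median correct response time on trials 3–26 of block six. Leave block eight out of this outcome. I am fairly confident this better captures the cost of losing the sequence. Dilution by new learning is a risk of whole-block scoring, though its size here is unknown.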